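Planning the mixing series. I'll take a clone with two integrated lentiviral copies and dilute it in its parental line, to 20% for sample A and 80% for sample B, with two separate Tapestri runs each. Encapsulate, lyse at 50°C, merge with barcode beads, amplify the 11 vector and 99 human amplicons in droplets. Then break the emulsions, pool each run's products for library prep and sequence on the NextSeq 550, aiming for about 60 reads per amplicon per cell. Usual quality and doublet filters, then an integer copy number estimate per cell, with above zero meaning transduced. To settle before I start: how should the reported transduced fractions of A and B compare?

Each cell's amplicons receive their barcode inside its own droplet, so the transduced fraction is a count of individually classified cells. The human amplicons identify a cell and establish its depth whether or not it carries vector. At the planned depth, a two-copy cell should give roughly 660 vector reads across the 11 amplicons, assuming they amplify about as well as the human ones. Dropout of a few amplicons will not hide it.

Could barcode swapping after pooling make parental cells look transduced? It would matter most in B, where vector products are abundant. However, the cell barcode is already part of each molecule, and ordinary index hopping changes the sample index and is low on the NextSeq 550's non-patterned flow cell. Chimeras during library PCR could move a few reads. Even allowing a rough 1% transfer, a parental cell in B would acquire about five vector reads, against roughly 330 expected for one copy. Since I am calling integer copy number, that cell will still score zero. Transfer would have to be tens of times greater to approach a one-copy signal.

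A should therefore report about 20% transduced and B about 80%, making B roughly four times A. With a few thousand cells per run, duplicates should agree within a few percentage points, and the positive cells in both samples should center on two copies.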